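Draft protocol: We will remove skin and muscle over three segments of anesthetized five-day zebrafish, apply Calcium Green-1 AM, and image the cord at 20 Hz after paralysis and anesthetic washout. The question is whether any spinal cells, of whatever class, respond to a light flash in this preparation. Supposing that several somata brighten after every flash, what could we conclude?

Comments: The dissection changes which cells the dye can reach. When a label owes its selectivity to a restricted entrance, opening the tissue can lose intended cells and admit others. Dye on skinned, intact muscle labels mostly motor neurons, probably through their axons, so a motor neuron study should leave the muscle alone.

Here you may well cut axons and load interneurons. However, a responding interneuron answers your question equally well, and missed cells cannot cancel those you see. You could conclude that some spinal cells respond, so proceed as drafted.

1. Dissect, load and wash.
2. Paralyze, remove the anesthetic and image.
3. Report flash-locked signals above resting noise as responses of spinal cells.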